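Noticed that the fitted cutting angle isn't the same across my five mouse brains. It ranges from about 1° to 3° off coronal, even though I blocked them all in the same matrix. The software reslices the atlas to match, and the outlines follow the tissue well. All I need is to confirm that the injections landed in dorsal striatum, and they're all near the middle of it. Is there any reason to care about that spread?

No, a spread of 1° to 3° is normal, even with the same matrix. Each brain seats a little differently, and mounting it on the chuck adds a little more tilt.

A 3° tilt amounts to about 50 µm of anteroposterior shift per millimeter across the section, which is small next to the dorsal striatum, and reslicing the atlas already accounts for it. With outlines that follow the tissue and injections near the middle of the target, your placements are confirmed.

Save an overlay at each injection center, and note in the methods that sections were registered to an atlas resliced to match each brain's cutting angle.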